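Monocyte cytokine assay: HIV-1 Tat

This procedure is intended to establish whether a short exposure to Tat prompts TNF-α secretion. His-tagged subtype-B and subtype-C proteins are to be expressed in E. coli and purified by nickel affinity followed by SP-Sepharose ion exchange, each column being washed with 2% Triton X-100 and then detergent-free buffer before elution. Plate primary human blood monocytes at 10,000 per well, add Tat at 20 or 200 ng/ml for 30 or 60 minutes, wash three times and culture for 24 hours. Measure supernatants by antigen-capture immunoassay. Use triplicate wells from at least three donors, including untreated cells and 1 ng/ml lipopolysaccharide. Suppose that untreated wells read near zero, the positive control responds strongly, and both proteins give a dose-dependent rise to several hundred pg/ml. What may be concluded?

Let's begin with what else could be in the tube. These proteins come from E. coli, monocytes are very sensitive to endotoxin, and basic Tat can bind it. A contaminant would also rise with dose, and our untreated and lipopolysaccharide wells wouldn't distinguish it from Tat.

So how much would we need? Several hundred pg/ml of TNF-α from only 10,000 cells, after a short pulse, would probably take at least tens of pg/ml of endotoxin. At 200 ng/ml Tat, 20 to 100 pg/ml corresponds to roughly 1 to 5 endotoxin units per microgram of protein, and a response at the lower dose would require ten times that.

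Now we look at the purification. Washing immobilised protein with Triton X-100 is an effective way to strip associated endotoxin and bacterial lipoproteins, and we do it twice. The second column is also negatively charged, so it retains Tat while free endotoxin passes through. As a rough estimate, we would expect around 0.1 unit per microgram or less, giving no more than about 2 pg/ml at our top dose. That makes endotoxin an unlikely source of a response this large. Residual Triton is less worrying still, since it is washed off the columns and then heavily diluted.

We should also consider what our cell washes achieve. Tat binds cell surfaces and is taken up, so some will remain after the free protein has gone. That limits what we can say about how long signalling lasts, but a brief exposure has still initiated it.

We can reasonably conclude that 30 to 60 minutes of exposure to either Tat subtype prompts dose-dependent TNF-α secretion over the following day. An endotoxin measurement on each batch, with spike recovery, and a protease-digested Tat control would document the attribution, and we should expect them to support it.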